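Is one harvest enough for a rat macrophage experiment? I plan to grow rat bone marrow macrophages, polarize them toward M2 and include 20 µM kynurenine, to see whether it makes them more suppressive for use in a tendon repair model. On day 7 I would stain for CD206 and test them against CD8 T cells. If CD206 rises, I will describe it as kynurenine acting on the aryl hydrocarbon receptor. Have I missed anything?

You are adding something macrophages metabolize. In GM-CSF-grown mouse M2 macrophages, kynurenine does little by days 6–7 but raises CD206 and suppression by days 9–10. This requires conversion through kynurenine 3-monooxygenase (KMO) and kynureninase, with quinolinate probably delivering the signal. Rat cells need not keep that schedule, so check yours. Read vehicle, kynurenine and 20 µM quinolinate at both times, with and without the KMO inhibitor UPF648, confirming that it lowers medium quinolinate and spares viability. If only kynurenine loses activity, report a conversion-dependent response and drop the claim of direct receptor action.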